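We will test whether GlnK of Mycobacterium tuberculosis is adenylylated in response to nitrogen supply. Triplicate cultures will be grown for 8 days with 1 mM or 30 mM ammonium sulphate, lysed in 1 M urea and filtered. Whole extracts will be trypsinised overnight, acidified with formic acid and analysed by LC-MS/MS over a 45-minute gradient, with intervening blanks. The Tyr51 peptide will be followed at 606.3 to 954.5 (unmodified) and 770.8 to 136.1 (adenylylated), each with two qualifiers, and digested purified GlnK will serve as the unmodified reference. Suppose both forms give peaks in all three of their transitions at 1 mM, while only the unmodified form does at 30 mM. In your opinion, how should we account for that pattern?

Multiple reaction monitoring selects a peptide by its precursor mass and then by its fragments, while chromatography requires those signals to appear together. Adenylylation adds AMP, about 329 Da, to tyrosine. For a doubly charged peptide this raises m/z by 164.5, exactly the step from 606.3 to 770.8. The fragment at 136.1 fits protonated adenine released from that group. The tyrosine phosphodiester linkage should survive mild urea treatment, digestion and formic acid.

A whole-cell digest is crowded, so could another species be supplying the modified peak? The 136.1 transition alone would be weak evidence, since other adenine-containing compounds yield it and the tyrosine immonium ion has the same nominal mass. Purified unmodified GlnK also cannot establish the modified peptide's retention time. However, an impostor would have to match the precursor, give both qualifier fragments at the same point in a 45-minute gradient, and appear only under low nitrogen. That combination is unlikely, and with the qualifiers co-eluting in the usual way, interference is not a persuasive explanation. The intervening blanks cover carryover, and the unmodified peptide at 30 mM shows that GlnK was present, extracted and digested in those samples too.

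The pattern is best explained by adenylylation of GlnK on the Tyr51 peptide in response to nitrogen limitation. At 1 mM ammonium sulphate, the pool contains both modified and unmodified subunits. At 30 mM, GlnK is unmodified to the limit of detection. This fits the behaviour of actinobacterial PII proteins, which GlnD adenylylates when nitrogen is scarce, in place of the uridylylation familiar from E. coli. The two peptides have different detector responses, so their peak areas do not directly give the percentage modified, but the conclusion that modification depends on nitrogen supply stands.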